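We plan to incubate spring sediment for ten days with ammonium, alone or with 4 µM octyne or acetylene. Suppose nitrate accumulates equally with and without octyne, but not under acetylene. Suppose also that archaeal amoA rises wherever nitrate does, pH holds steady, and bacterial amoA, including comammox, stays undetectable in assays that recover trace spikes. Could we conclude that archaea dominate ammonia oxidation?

Many would worry about nitrate leaching from the sediment, but that would also appear in your acetylene bottles.

A subtler issue is that you identify a process by what survives an inhibitor. Inhibited organisms often keep some activity, which matters if they started with plenty. In stream sediment, bacteria can continue nitrifying under octyne and be mistaken for archaea.

That requires a bacterial population capable of making the nitrate. Your sensitive assays would have found none, even after ten days with ammonium, and they cover the complete ammonia oxidizers that standard primers miss. So yes, on those results, read the octyne-resistant rate as archaeal in the usual way, and report that archaea dominate under your incubation conditions.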